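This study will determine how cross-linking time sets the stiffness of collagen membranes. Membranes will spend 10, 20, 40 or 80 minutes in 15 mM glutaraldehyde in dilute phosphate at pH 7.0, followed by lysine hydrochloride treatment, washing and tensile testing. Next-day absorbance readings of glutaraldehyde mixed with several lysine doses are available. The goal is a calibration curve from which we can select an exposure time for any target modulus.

The customary choice is the largest lysine excess that gives full color overnight, but this ignores speed. Lysine hydrochloride carries equimolar chloride, and salt appears to slow the reaction. A slow quench would add unrecorded cross-linking time, distorting the shortest exposures most. We will therefore settle the quench before fitting stiffness.

Clear, replicate solutions containing 20, 50, 100, 150 and 200 mM lysine will be held at the working pH and temperature. A control containing 50 mM plus 150 mM NaCl will implicate salt if it slows toward the 200 mM curve. Baseline-corrected absorbance at 437 nm will be read every five minutes to 30 minutes, then at one and 24 hours.

Apparent conversion will be X(t) = A(t)/A∞, where A∞ is the late plateau common to the high doses. We will adopt the dose with the highest X within the allowable quench time, provisionally 50 mM.

Because color is indirect, a residual aldehyde assay will take precedence. Once washed membranes show stable stiffness, we will fit modulus against exposure and report the quench duration alongside it.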